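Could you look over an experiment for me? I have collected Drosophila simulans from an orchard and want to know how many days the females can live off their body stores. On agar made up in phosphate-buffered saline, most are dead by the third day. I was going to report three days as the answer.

Timing deaths on saline agar is customary, but flies can die there sooner than their stores dictate. Repeat the assay on 2% agar containing only the holidic diet's salts, trace metals and buffer, which can add days in D. melanogaster. The evidence is thin and may not transfer to simulans, so include saline agar, water agar and a pH-matched mineral version lacking the buffer's calorie-bearing acetic acid. Longer life on any calorie-free medium means three days was an underestimate. Measure triglyceride and glycogen near death before calling the stores spent.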